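Marked luminal cells in a mouse mammary gland are easily taken for descendants of basal cells, if a drug-controlled genetic switch originally marked only the basal layer. Yet pregnancy can produce such cells in animals never given the drug. The switch probably leaks, and even brief activity leaves a permanent mark.

An "uncoupled" β2 adrenergic receptor can be equally deceptive. When overexpressed, it still drives a substantial calcium response, probably because signal amplification lets a few weak receptors go a long way. In each case, the readout is sensitive to the remnant of an activity presumed gone.

**Worked case**

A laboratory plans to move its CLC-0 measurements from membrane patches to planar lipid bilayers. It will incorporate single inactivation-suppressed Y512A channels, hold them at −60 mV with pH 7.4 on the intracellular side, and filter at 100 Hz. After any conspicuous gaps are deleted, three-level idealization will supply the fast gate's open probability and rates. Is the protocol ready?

Here too, a process is presumed gone on the strength of its description. The slow gate corresponds to the leaky switch or weakened receptor, and summed shut time is the sensitive readout, since a few long closures weigh as much as many short ones. If they fill a tenth of the analyzed time, a true open probability of 0.6 becomes 0.54, and the opening rate falls by about a fifth. The lipids might wrongly get the blame.

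In patches at this voltage and pH, Y512A inactivates frequently, and some closures under 200 ms merge with the fast distribution. The same should be suspected in bilayers, though the timings may differ, so the protocol needs a check.

Inspect a copy filtered at 5 Hz for slow closures. From the 100 Hz record, plot cumulative zero-current dwells semilogarithmically and look for a tail above the initial line. Remove events exceeding five times that line's time constant, along with their entry and exit transitions. C212S, much cleaner in patches, is also worth trying. With either mutant, derive the cutoff from the bilayer data before adopting the patch value of about 50 ms.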